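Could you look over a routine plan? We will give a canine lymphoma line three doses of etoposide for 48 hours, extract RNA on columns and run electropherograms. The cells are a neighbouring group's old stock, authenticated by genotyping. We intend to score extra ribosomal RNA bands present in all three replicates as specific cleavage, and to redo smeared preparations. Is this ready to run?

You are taking a borrowed stock as normal for a response that its authentication never examined. Long-maintained stocks accumulate losses and passengers, and because every sample inherits them, replication cannot separate their effects from yours. A supposedly normal cricket colony, for example, can already carry a clock-gene deletion, so that some controls behave like the mutants they are meant to be compared with.

In your cells, I would look for Mycoplasma. In doxorubicin-treated ovarian cancer cells, it can convert diffuse rRNA degradation into a few discrete bands. The evidence is narrow, so for dog cells and etoposide this is a suspicion. If it holds, your rules would keep the infection's pattern and discard the drug's.

Make two changes first. Require a Mycoplasma PCR on the actual experimental cultures before calling any band specific cleavage, even if untreated RNA is perfect. If it is positive, repeat with clean cells, or cure and retest yours. A shift to diffuse fragments would implicate infection, while persistent bands would be worth pursuing.

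Also keep the smears, since diffuse fragments are typical of clean cells under chemotherapy. Extract untreated controls alongside your doses at 24, 48 and 72 hours. If the controls stay intact and smearing rises with exposure, include it in your score.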